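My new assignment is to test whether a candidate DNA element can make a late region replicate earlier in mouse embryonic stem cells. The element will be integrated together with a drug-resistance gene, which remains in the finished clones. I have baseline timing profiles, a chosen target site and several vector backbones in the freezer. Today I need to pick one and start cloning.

My instinct is to grab the mouse PGK backbone, but that promoter can advance a late region unaided, imitating or concealing my element's effect. I'll use human PGK, which seldom shifts timing, and verify its identity by sequencing. That advantage depends on a short transcript, so I'll include a polyA signal and avoid pointing it into a long gene. Since no promoter is proven harmless everywhere, I'll also integrate the marker alone at my site and check that any advance falls within replicate variation.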